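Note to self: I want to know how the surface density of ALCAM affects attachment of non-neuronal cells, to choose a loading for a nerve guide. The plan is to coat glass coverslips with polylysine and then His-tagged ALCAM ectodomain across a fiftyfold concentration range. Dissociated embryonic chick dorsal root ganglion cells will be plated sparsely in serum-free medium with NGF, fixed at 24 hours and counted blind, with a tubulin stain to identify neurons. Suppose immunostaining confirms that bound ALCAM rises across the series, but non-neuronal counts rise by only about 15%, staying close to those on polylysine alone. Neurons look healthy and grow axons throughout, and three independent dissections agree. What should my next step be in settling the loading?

The staining says that bound ALCAM really increased, and agreement across three dissections makes noise an unlikely explanation for the flat response. Blind counting limits bias, while healthy neurons argue against a toxic coating. The question is how much room the counts had to rise.

Cells settle through a few millimetres of medium in tens of minutes, and polylysine can hold them within minutes of contact. Without serum, little is present to mask its charge. Even if ALCAM accelerated capture tenfold, both surfaces would have collected nearly every competent cell long before 24 hours. If polylysine alone retains 80 to 85% of them, the largest possible gain is about 20%, which is close to your result.

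Could something else explain it? Proliferation should be limited over one day without serum, and sparse plating reduces attachment to neighbours or young axons. Secreted matrix could help cells stay, but that would also conceal an ALCAM effect, although results differ between labs on whether such masking occurs. The protein might be poorly oriented, since antibody staining does not establish activity, and axons grow on polylysine anyway. Still, even perfectly active protein would be expected to give a nearly flat curve against this background.

So the result describes ALCAM added to an already adhesive surface. It cannot yet show that these cells are indifferent to density, or justify either end of the range for a guide where ALCAM must supply the adhesion. More replicates or higher concentrations would meet the same ceiling.

Your next step is to repeat the series without polylysine, capturing the His-tagged protein on nickel-NTA PEG coverslips and counting after a standardized gentle rinse at about two hours. Include a zero-ALCAM surface to confirm low background, and polylysine alone to mark maximal attachment. Choose the loading from that curve, expressed as bound density. I am fairly confident that polylysine is limiting what you can see, but much less sure that a strong ALCAM dependence lies underneath.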